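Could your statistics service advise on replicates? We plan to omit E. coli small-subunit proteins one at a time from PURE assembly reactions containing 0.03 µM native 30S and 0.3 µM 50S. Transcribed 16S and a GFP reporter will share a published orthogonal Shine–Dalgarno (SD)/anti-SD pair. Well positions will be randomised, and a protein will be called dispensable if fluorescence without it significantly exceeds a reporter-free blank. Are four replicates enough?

Plate-position bias would normally be our first question, but randomisation takes care of it.

Your samples differ from the blank in two ways: they allow the activity under study to show itself, and they offer the same opportunity to an activity already present. Any contribution from the second is systematic, so replication only makes it more significant. If native 30S reads your reporter, every omission could beat the blank, and even essential proteins would be declared dispensable.

We can size the experiment after a pilot of that SD in your own PURE. Findings are inconsistent across labs, from no measurable leak to about 10% of normal expression, which is substantial beside weakly active new subunits. Cross native and engineered subunits with the candidate and normal reporters, and add a blank without 16S. Express native output on the candidate as a fraction of native output on the normal reporter, and compare it with the engineered subunits' output too.

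If the candidate leaks, you could substitute the complement of the standard strong SD, with the anti-SD complemented to suit and purified bS1 supplied. This can sharpen discrimination and reduce leak to about 2%, the assay background, although it also needs the pilot, and its strong bS1 dependence will affect that omission. Only the native ribosomes need to be excluded from a message, whatever else the new subunits read. Then use the complete mixture minus the 16S template as your baseline, and send us its mean and scatter, with those of the complete reaction, so that we can calculate the replicates.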